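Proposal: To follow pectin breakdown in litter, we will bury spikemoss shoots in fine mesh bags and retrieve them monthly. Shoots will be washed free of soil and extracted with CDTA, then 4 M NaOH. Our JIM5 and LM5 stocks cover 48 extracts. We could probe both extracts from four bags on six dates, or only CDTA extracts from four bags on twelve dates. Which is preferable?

Review: Soil contamination is the obvious objection, and the washing step addresses it. More consequential is that the longer series treats loss from one soluble pool as loss from the material. An easily released pool may be small and need not decay in step with the remainder. With CDTA alone, you would begin near the detection floor and might declare the pectin gone while much of it remained in the litter.

Choose six dates with both extracts, spread over the whole burial period. In undecayed spikemoss, homogalacturonan and galactan epitopes are freed mainly by NaOH, contrary to the usual flowering-plant pattern. Decay might alter that split, which is a reason to retain CDTA too. Apply JIM5 as well as LM5 to the alkali extracts, since its liking for methyl esters doesn't stop it detecting homogalacturonan there, and add LM19 for unesterified chains. If stocks run short, the NaOH extracts take priority.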